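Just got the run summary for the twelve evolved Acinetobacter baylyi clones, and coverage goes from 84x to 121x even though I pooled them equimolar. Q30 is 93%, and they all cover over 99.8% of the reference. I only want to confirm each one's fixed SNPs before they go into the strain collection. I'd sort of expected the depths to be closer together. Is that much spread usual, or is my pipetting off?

That spread is entirely usual, and your pipetting is fine. Your highest and lowest samples differ by only about 1.4-fold, and anything within twofold is a good equimolar pool. Small errors in quantification and differences in fragment size easily account for it.

Even 84x is well above the 30x to 50x you need for fixed SNPs in a haploid clone, and your Q30 and reference coverage are good, so there's no reason to resequence or downsample.

Run each clone through breseq in its default consensus mode against your reference, which will be ADP1 if that's your background. Include the ancestor if you have reads for it, so you can subtract differences your lab stock already carried. True fixed SNPs should appear in nearly all reads, on both strands, and gdtools COMPARE will put all twelve clones in one table.

While you have the output open, glance at the missing coverage and new junction evidence, since deletions and IS1236 insertions are common in evolved ADP1 and are worth recording alongside the SNPs. Then go ahead and bank them.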